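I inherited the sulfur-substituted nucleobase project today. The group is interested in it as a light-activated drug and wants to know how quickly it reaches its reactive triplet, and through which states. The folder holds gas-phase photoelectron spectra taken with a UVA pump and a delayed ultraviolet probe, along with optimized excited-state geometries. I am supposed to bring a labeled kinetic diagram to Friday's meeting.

My diagram could omit a slow intermediate if I simply fit what appears. Losing the excited electron leaves the original hole, and a deep one means a cation state we might not reach. I'll assign every configuration its cation, watching especially for triplets with no low singlet analogue. At each excited geometry, I'll calculate probe energy minus the gap to that cation. Anything near or below zero needs extreme-ultraviolet probing or same-pump transient absorption before I call it short-lived. Invisibility stays a hypothesis until tested, and solution times get their own column.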